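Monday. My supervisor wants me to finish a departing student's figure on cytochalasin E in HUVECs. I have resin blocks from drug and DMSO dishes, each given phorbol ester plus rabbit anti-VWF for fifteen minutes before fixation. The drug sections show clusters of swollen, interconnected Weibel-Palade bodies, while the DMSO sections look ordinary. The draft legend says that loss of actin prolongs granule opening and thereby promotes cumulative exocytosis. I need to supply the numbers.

The legend is tempting, but cytochalasin alone can keep granules open for five minutes or more while neighbours remain separate. Time spent open cannot be the whole cause. What else did these cells get? They got an antibody that traps VWF, just when their means of squeezing it out was disabled. The ordinary DMSO sections cannot reveal an effect that needs both.

So I need fresh dishes of drug and DMSO, each stimulated with and without antibody. I will fix them, leave them unpermeabilised, and mark external VWF with antibody and 10 nm gold. Serial sections will give me the proportion of fused granules touching another, my proxy for fusion. Drug minus DMSO without antibody is the number for the figure. Any extra difference with antibody is the interaction.

If only the combination gives clusters, I will rewrite the legend around obstructed release, with stalled clathrin retrieval as the probable link. That mechanism is unproven, so I will count attached coated buds and see whether Dynasore, and separately AP-2 depletion, reproduce the clusters.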